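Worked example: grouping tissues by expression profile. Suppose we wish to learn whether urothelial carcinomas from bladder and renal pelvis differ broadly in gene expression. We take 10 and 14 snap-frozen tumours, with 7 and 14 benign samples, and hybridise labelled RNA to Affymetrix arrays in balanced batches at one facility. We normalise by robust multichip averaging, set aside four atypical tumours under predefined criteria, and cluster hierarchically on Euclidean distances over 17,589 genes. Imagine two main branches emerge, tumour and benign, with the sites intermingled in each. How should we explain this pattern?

Let's start with what the tree measures. Euclidean distance adds up squared expression differences across all 17,589 genes, so the main branches reflect large changes shared by many genes. Malignancy alters proliferation, differentiation, metabolism and the surrounding stroma together. The bladder and renal pelvis, meanwhile, are both lined by urothelium, so we have good reason to expect their tissues to resemble each other.

Could processing have drawn this tree? We would need a technical effect that tracks tumour status and outweighs the biology. With snap-frozen material, balanced batches, one facility and common normalisation, that is unlikely. Setting aside four tumours could tidy the branches, but the criteria were predefined and 20 of the 24 remain, so we need only report the exclusions and apply our conclusion to typical tumours.

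Could the large tumour-versus-benign difference be hiding a site effect? It decides the first split, but a broad site effect should still produce bladder and pelvis sub-branches beneath it. We see intermingling in both branches, so any site effect is small relative to variation among samples. A few dozen site-specific genes could easily be swamped in this distance, but that would not amount to the broad difference we asked about.

We might also ask whether benign samples contain more stroma or muscle than tumours do. That could contribute appreciably to the main split, so we would not attribute every difference to the cancer cells themselves. It would not readily make two very different tumour types intermingle.

We should explain the pattern as showing that disease state is the dominant source of expression variation, and that urothelial carcinomas from the bladder and renal pelvis have broadly similar profiles, consistent with their shared epithelial type. If we want to find narrower differences, we can compare the sites gene by gene within the tumours, allowing for stage and grade.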